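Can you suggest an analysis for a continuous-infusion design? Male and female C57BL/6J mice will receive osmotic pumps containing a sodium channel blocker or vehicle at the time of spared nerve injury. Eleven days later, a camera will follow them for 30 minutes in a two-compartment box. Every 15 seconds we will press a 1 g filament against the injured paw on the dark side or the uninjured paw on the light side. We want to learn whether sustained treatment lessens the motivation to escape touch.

Vehicle-treated males of this strain spend more and more time in the light on this schedule, but females can show no detectable upward trend. Expect that possibility with pumps too. A whole-session total can obscure it, and including animals with no measurable rise could dilute your treatment effect.

Before ordering mice, use pilot variability to choose numbers for each sex. The male rise is around 15 percentage points, and a small experiment can overlook a drug that removes half of it. Allow for injured mice of both sexes that will enter the box without being stimulated.

Export percent time in light as six consecutive five-minute values per mouse. Draw the individual vehicle traces in separate male and female panels, and examine how high they begin. Subtract minutes 0 to 5 from minutes 25 to 30 to get each shift. Proceed in a sex only if the confidence interval around its mean vehicle shift is entirely above zero. This is the step that matters most.

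Within such a sex, estimate the difference between blocker and vehicle shifts directly, with a confidence interval. Shifts are usable, but have not been shown to be a superior gauge of aversion. To ask whether the sexes differ, fit a repeated-measures mixed model and test the sex-by-bin interaction, which can catch differences that shifts miss.

What drives the traces is unsettled. Habituation could account for the male rise, and early exploration could conceal female avoidance. If stimulated mice move clearly further toward the light than unstimulated mice of their sex, you have support for avoidance and should use those controls as your reference thereafter. Otherwise, begin by trying a 4 g filament every 10 seconds, preceded by two five-minute training confinements in each compartment. This is effective in females with inflammatory pain, but unproven after nerve injury, and the uninjured paw may also find it painful.

Reserve pooling for when both sexes avoid stimulation relative to controls and are alike in initial preference, shift and drug response. Short of that, present them separately, and report the blocker's effect as inconclusive wherever the vehicle rise is undetectable.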